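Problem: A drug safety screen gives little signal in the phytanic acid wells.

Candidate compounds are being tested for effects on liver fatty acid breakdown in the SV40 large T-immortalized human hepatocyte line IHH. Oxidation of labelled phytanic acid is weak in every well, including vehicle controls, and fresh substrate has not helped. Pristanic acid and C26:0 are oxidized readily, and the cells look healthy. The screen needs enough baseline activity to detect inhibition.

Move the screen to HepG2 cells, or to control skin fibroblasts if liver origin is unnecessary. IHH cells lack PEX7, which delivers proteins bearing peroxisomal targeting signal 2 (PTS2). Phytanoyl-CoA hydroxylase and alkyl-DHAP synthase therefore fail to enter peroxisomes, depressing both α-oxidation and plasmalogen synthesis. Adding substrate cannot repair this, and normal β-oxidation does not exclude it.

The defect is documented in only one stock. Assume yours shares it until you have tested it beside HepG2 and, ideally, known PEX7-deficient cells.

1. Stain for catalase, which enters by the PTS1 route, and thiolase, which uses PTS2. Catalase puncta with diffuse thiolase indicate a selective PTS2 failure. If both are diffuse, suspect a general import defect.
2. Immunoblot thiolase and alkyl-DHAP synthase. They are cleaved inside peroxisomes, so seeing only the larger precursors indicates failed import.
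3. Measure α-oxidation and β-oxidation with labelled substrates, in pmol per hour per mg protein, and compare with your controls. Low α-oxidation alone could also mean an isolated hydroxylase defect, but that spares thiolase import and plasmalogens.
4. Determine plasmalogens by dividing C16:0 or C18:0 dimethylacetal by the corresponding fatty acid methyl ester. Run control fibroblasts in the same assay as the normal reference.
5. Co-transfect PTS2-GFP with PEX7 or, separately, its co-receptor PEX5L, since losing either can block this route. Look for puncta after three days. Expect only PEX7 to restore them.
6. Immunoblot PEX7 and amplify every exon. Expect no detectable protein and failure of exon 1 alone, suggesting a deletion.

Do not screen in PEX7-complemented cells until you have verified metabolic recovery, because only import rescue is established. If the screen expands to ether lipids, use control fibroblasts. HepG2 plasmalogens can be very low, so measure your stock against fibroblasts before using it for that endpoint.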